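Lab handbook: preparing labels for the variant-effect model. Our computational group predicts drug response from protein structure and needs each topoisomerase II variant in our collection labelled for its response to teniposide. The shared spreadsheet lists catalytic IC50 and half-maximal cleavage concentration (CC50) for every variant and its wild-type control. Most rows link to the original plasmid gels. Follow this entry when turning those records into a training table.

1. Enter "undetermined, potency retained" for rows with only normal-looking IC50 and CC50 values. Neither measures the amount of breakage, so labelling these rows sensitive could teach the model the wrong class.
2. Retrieve saturating titrations with matched enzyme and DNA, and check drug-free activity, because weak preparations mimic resistance.
3. Record linear plasmid as a percentage of input. Scaling to each curve's maximum would erase height differences.
4. Fit cleavage = baseline + A × c^h/(CC50^h + c^h), where c is concentration and h is the Hill slope. Use individual drug-free baselines, since background can reach 10–15%.
5. Store A(variant)/A(wild type) with replicate uncertainty. This ratio matters most, because net cleavage can collapse even as CC50 falls. Flag CC50 from nearly flat curves as unreliable.
6. Assign "sensitive" only when height and potency both hold. Assign "biochemically resistant" for markedly lower A or higher CC50, and "partial" for modest losses.
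7. Check labels in otherwise identical cells where possible, allowing for masking by a second sensitive target. Supporting evidence is limited to a few bacterial enzymes, and no cutoff is validated.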